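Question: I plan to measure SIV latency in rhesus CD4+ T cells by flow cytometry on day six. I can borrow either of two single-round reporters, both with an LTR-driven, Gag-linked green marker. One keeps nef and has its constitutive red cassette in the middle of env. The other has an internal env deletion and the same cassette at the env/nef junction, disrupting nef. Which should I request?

Best answer: Both designs overwrite sequence to make room, so consider what else that sequence does. Genetic instructions overlap, and an edit aimed at one can disturb another. Deleting a mouse noncoding locus, for instance, can also remove transcription stop signals. RNA then runs into neighbouring genes, possibly causing changes that get blamed on lost regulation.

In SIV, as in HIV-1, the middle of env lies between the coding exons of tat and rev. In HIV-1 reporters, a promoter cassette there can deplete both proteins, reducing transcription and RNA export. If your first option behaves similarly, you will count red-only cells as latent when the construct has silenced itself. That is only a suspicion for SIV, and even the HIV-1 reports are mixed.

Request the second, confirming on its map that the cassette follows both second exons. Protecting Tat and Rev is worth losing Nef, unless Nef is your subject. Transfect it beside its unmodified parent and measure spliced tat/rev relative to gag, then each transcript separately, since downstream insertions can shift them too. If you try both reporters, use several doses and compare where total infection overlaps, because heavier inoculation can itself reduce the latent fraction.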